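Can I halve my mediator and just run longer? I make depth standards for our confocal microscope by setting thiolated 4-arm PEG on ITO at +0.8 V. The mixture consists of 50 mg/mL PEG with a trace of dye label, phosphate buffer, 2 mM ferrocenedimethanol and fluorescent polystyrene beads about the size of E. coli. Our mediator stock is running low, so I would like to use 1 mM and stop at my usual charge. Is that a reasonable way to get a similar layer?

Your particles are polystyrene beads, which have no metabolism to reduce the oxidized mediator. That makes your plan reasonable.

Trading concentration for time runs into trouble when live cells are in the mixture. They probably return oxidized mediator to its reduced form before it crosslinks the thiols, so current flows while little gel forms. With E. coli, this becomes serious below about 2 mM. That threshold does not apply to your suspension, and PEG containing inert beads can gel even at 0.5 mM.

Go ahead at 1 mM, keeping the PEG concentration, electrode area and potential unchanged. Integrate the current from your usual run, Q = ∫I dt, and use that charge as your stopping point. The current will be lower, so allow roughly two to four times as long. Rinse the layer and measure its depth in the PEG dye channel, as you would for any new batch of standards. Matching charge gives a first estimate of the right duration, so trim the time if the thickness is a little off.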